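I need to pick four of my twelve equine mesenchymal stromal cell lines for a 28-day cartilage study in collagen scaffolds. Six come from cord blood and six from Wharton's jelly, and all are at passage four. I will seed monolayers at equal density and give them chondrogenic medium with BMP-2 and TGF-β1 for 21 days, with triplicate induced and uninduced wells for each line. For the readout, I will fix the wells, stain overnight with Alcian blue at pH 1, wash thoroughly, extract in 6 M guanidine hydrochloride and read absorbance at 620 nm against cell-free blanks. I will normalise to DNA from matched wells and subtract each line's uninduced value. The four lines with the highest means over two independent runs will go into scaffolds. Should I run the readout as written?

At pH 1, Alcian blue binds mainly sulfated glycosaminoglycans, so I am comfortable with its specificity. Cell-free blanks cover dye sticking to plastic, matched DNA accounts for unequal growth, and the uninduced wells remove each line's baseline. None of those controls tells me where in the culture the dye sits, and with these two sources that is a known pitfall. Induced equine Wharton's jelly cells can turn about as blue as cord blood cells while the stain stays inside them, and then build little cartilage in collagen. That finding rests on limited experimental evidence and could not be predicted from the dye's chemistry. Once I dissolve the stain, stained cells and deposited matrix become the same absorbance, so both runs could promote the same poor lines.

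So I will not run the readout as written. I will first image coded, stained wells at 10× and 20×, using phase contrast to find cell outlines, and classify fields as unstained, intracellular, extracellular or mixed. Only lines with extracellular blue reproducibly above their uninduced wells will pass, and I will take the four with the largest excess of matrix-positive fields.

This score is unvalidated for fine ranking, so I will treat differences within replicate scatter as ties and settle them in favour of cord blood. Any Wharton's jelly line that clearly deposits matrix remains eligible.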